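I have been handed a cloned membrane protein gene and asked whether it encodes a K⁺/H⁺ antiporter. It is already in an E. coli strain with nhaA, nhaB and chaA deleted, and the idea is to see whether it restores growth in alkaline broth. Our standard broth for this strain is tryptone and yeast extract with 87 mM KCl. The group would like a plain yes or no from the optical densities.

For a yes or no, I need a condition in which the host fails and a working antiporter saves it. Our standard broth won't provide that, because its potassium lets the host grow at pH 8.0 unaided. I could push to pH 8.5, but a real antiporter might fail there too. The better move is to leave out the KCl and stay at 8.0. The nutrients themselves carry enough potassium for rescue.

For each litre I'll weigh 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM), then bring it to a final pH of 8.0 with Tris base. No KCl or NaCl goes in, and I mustn't titrate with KOH or NaOH. I also need a pH 7.0 batch.

Beside the candidate I'll run empty vector, a known K⁺/H⁺ antiporter, and an antiporter that carries only Na⁺ and Li⁺. That last strain tells me whether stray sodium could account for rescue.

I'll grow starters in the KCl-free pH 7.0 broth to an OD600 of 1.0, inoculate both broths at 1%, and measure after 24 hours at 37 °C. Looking first thing next morning could miss a slow starter.

The run counts only if everything grows at 7.0 and, at 8.0, the known antiporter grows while both negatives fail. If not, trace cations in our batch may be responsible, so I'll try small steps from pH 7.5 to 8.5 and take the mildest that separates the controls.

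The evidence behind these conditions is slim, and a transporter with low potassium affinity could be missed. If my candidate fails, I'll retest it against empty vector with 87 mM KCl. If it grows, I'll confirm by acridine orange dequenching in everted vesicles, using sodium-free KCl.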